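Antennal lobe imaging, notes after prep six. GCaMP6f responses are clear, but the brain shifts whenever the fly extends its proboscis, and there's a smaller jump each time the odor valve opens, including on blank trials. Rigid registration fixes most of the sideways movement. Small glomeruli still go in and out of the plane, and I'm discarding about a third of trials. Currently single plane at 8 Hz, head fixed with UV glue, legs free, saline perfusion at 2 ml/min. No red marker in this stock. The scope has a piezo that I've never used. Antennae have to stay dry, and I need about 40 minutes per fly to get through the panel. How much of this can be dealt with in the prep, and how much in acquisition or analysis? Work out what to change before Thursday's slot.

Most of this has to be fixed in the prep, because registration can't recover a glomerulus that has left the plane. The proboscis comes first: I'll fix it with low-melting wax or UV glue, keeping clear of the antennae and palps, and restrain the legs so they can't push. If the brain still pulses, I'll cut muscle 16. The fallback is a thin layer of 1.5 to 2% low-melting agarose in saline over the brain.

The jump on blanks points to a pressure pulse or valve vibration, possibly startling the fly. Before Thursday, I'll image beads while switching the valve, with the air tube aimed at them and then away. If the jump needs airflow, I'll balance odor and blank flows into a constant carrier. If it persists, the valve comes off the table. If the beads never move, it's probably startle, which balanced flow should also reduce.

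For acquisition, I'll stay at one plane and 8 Hz on Thursday, pausing perfusion briefly to check its contribution. If I'm still losing over about 10% of trials after two flies, the piezo is next: three to five planes, 3 µm apart, at 2 to 3 volumes per second, rehearsed on beads.

Analysis only needs rigid registration and a fixed rejection threshold based on correlation with a reference image. A red marker can wait for the next cross.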